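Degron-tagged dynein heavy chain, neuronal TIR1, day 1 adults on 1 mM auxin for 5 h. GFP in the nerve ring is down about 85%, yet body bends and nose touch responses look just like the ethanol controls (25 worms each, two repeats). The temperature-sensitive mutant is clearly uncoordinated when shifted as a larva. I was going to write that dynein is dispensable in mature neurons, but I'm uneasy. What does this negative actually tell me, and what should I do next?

Your result shows that two behaviours tolerate a few hours with much less dynein, which falls well short of dispensability. The larval shift affects development and every tissue, so the two results don't conflict. I see three explanations, likeliest first.

1. Five hours is too short. Behaviour can lag protein loss by many hours, possibly because synapses run on material already delivered. The delay can differ between behaviours and life stages, so measure each one for dynein in adults. Treat from day 1 for 10, 24, 48 and 72 hours, with age-matched controls. If you wash out, retest 24 and 48 hours later, since protein can stay low and a defect may only appear then.
2. The remaining 15% is enough. Try 4 mM auxin or stronger TIR1 expression, and measure cell bodies too, since some nerve ring signal may be glial or muscle.
3. The assays miss the defect. Add thrashing and aldicarb sensitivity, scored blind across three repeats. Thrashing won't necessarily fail before crawling, so include the later times.

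The quickest discriminator is to image a cargo such as RAB-3 or SNB-1 at 5 and 24 hours. Normal retrograde movement points to insufficient depletion, whereas stalled transport with normal behaviour means the neurons are coping so far.

Include TIR1-only worms on auxin, and treat the degron strain from hatching as a positive control. If depletion remains inadequate, shift the temperature-sensitive mutant as an adult, remembering that it isn't neuron specific.

For now, write that "an approximately 85% reduction in nerve ring dynein signal after 5 hours of auxin did not detectably alter body bends or nose touch responses."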